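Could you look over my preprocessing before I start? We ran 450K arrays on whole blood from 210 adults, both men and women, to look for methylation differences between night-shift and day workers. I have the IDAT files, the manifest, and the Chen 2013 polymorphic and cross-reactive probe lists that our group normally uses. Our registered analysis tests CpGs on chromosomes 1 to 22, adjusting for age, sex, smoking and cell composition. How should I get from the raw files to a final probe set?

Your group's usual filtering will do.

The time to worry about these lists is when sex-chromosome probes are being tested. The Chen polymorphic list flags nothing on X or Y, although its cross-reactive companion covers both. Someone studying X could apply it, assume that X lost the same share as the whole array, and still be carrying variant-affected probes. They would need to count entries by chromosome and choose a recent annotation, expecting roughly 150–180 X removals on the 450K at minor allele frequencies above 1%.

Your registered analysis covers only chromosomes 1 to 22, so that gap cannot reach your results. Proceed as follows.

1. Read in the IDAT files and inspect the control probes. Compare recorded sex with X and Y intensities to catch mix-ups, and remove failed or mislabeled samples.

2. Use the manifest to set aside the X and Y probes.

3. Apply your normal detection and bead-count limits to all samples together. A common detection rule drops probes with p > 0.01 in more than 1% of samples. Splitting by sex matters for Y detection, where samples without a Y measure only background, but you have no Y probes left.

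4. Normalize with your established procedure, and estimate cell composition as you normally would.

5. Remove the probes on the polymorphic list, using your usual frequency criterion.

6. Remove the probes on the cross-reactive list. This still matters, because an autosomal probe can also bind elsewhere in the genome.

7. Tabulate unique probes lost per chromosome at each step, and look into any unexpected zero or near-total loss.

In the paper, give each list's reference version, the frequency threshold and the actual removals, and state that the sex chromosomes were excluded. Then fit your registered model to the remaining probes.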